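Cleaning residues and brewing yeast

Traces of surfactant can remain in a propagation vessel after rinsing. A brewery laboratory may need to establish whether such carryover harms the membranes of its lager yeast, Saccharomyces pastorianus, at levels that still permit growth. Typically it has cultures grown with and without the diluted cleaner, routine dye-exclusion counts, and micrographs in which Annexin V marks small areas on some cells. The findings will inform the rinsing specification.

Neither measurement can be taken at face value. Annexin V detects exposed phosphatidylserine, which budding yeast display at former division sites as well as at injuries. Around half the cells in a growing culture bear such bud scars. A control cannot simply be deducted, since the cleaner may change that proportion or injure cells whose scars already fluoresce. Dye exclusion, meanwhile, overlooks holes that close promptly.

The solution is to establish where each signal lies.

1. Propagate exposed and mock cultures side by side, taking three hours as a starting point.
2. Loosen the walls at room temperature for 60–90 minutes, using about 50 µg/ml Zymolyase 100T in buffered 1.2 M sorbitol. Choose a time that gives probe access and leaves scars recognizable.
3. Incubate for 20 minutes with red fluorescent Annexin V, and then reveal chitin with Calcofluor white. Photograph both colors from the top of each cell to the bottom.
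4. Make the decisive distinction between chitin rings and chitin spots. Signals on rings belong to scars and are disregarded. Signals on spots are retained, because chitin is also deposited at wounds.
5. Express each culture as 100 × (cells with one or more signals outside scars) / (all cells scored), and compare the two. Give lysed and uniformly fluorescent cells a separate category.
6. Hold undigested yeast for 15 minutes in four tubes of DAPI medium: unsupplemented, with cleaner, with 20 mM EGTA, and with both. EGTA binds the calcium that resealing appears to require and can turn a small stained minority into a majority. High staining in the last tube alone points to transient wounds.

The underlying evidence is narrow and may not transfer to lager strains. Confirm that control signals fall chiefly on scars and that cleaner-induced ones coincide with chitin spots. The score describes exposure at sampling, not all past injury, and the EGTA figure is only indicative because chelation may make yeast more vulnerable.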